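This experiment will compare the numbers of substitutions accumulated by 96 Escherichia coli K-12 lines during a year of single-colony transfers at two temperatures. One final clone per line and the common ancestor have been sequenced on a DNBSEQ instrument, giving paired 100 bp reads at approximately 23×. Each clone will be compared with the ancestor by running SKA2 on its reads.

We will derive the minimum k-mer count from the data, because the default of 5 would silently erase real mutations, potentially most of those in a joint alignment. At k=31, these reads provide only about 16× k-mer coverage before quality filtering. We will inspect `ska cov` histograms, including those of the shallowest clones, locate the boundary between erroneous and genuine k-mers, and run `ska build` on the reads with that `--min-count`, likely near 3. As recovery on this instrument is uncertain, we will check several clones by read mapping.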